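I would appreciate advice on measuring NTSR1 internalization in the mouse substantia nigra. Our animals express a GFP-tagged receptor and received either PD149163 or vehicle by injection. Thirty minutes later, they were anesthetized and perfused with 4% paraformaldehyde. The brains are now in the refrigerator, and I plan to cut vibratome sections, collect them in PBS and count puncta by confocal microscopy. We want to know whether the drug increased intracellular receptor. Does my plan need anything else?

Your plan is suitable as it stands. The concern with cutting tissue for this measurement applies to living slices, where slicing probably releases neurotensin and internalizes receptors before the baseline image. Such slices are recovered in 1 μM SR48692, a reversible antagonist, which is removed at imaging before a challenge with 10 μM PD149163.

Your brains were fixed before sectioning. Their receptors can no longer traffic, so an antagonist in the collection wells would have nothing to prevent. Proceed in the normal way.

1. Give all brains the same postfixation and wash them in PBS, since uneven fixation can alter fluorescence and background.
2. Have a colleague code the samples so that you image and count without knowing the treatment.
3. Cut sections about 40–50 μm thick into plain PBS. Choose matching levels of the nigra from each animal, and protect them from light.
4. If you need to identify dopamine neurons, stain for tyrosine hydroxylase in a separate channel, processing both groups together. Mount the sections in antifade medium.
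5. Collect stacks with a high numerical aperture objective. Keep laser power, gain, pixel size and depth consistent, and avoid saturating the membrane signal.
6. Select cells by a rule that ignores their puncta. Count vesicle-sized spots inside each cell outline, using the same size and intensity criteria throughout. Check an unused channel for broadly fluorescent lipofuscin, which can resemble vesicles.
7. Average the cells within each mouse, then compare drug and vehicle with the animal as the unit of analysis. Report the difference and its confidence interval.

Expect some puncta in the vehicle group. They reflect the receptor's distribution at fixation, including normal turnover and any effects of handling or anesthesia. Both groups share those influences, so an excess in treated mice can be read as a drug effect.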